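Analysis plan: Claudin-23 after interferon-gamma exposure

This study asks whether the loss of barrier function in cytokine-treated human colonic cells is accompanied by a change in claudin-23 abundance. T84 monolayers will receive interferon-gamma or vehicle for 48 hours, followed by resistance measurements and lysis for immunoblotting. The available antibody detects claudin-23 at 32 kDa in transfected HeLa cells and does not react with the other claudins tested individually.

**Band identification.** We will define the outcome band before comparing treatments. Uncut membranes covering approximately 15 to 250 kDa will carry T84 lysates from a non-silencing control and two independent CLDN23 knockdowns. Bands reduced by both knockdowns will qualify at any mass, with reduced junctional immunostaining as corroboration. Bands persisting after confirmed depletion will be excluded.

**Rationale.** We anticipate endogenous signal near 130 kDa, probably reflecting claudin assemblies that withstand SDS. A measurement window set by the HeLa control could therefore miss the protein. Because the expected position has little independent confirmation and may depend on sample handling, the knockdowns will take precedence.

**Quantification.** Monolayers will be matched for confluence and differentiation. Unsaturated signals from qualifying bands will be divided by total lane protein and expressed relative to vehicle.

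**Reporting.** We will state observed masses and the lysis, reduction and heating conditions. A qualifying high band will be described as knockdown-sensitive and consistent with an SDS-stable oligomer. Its mass divided by 32 kDa will serve only as an approximate subunit count.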